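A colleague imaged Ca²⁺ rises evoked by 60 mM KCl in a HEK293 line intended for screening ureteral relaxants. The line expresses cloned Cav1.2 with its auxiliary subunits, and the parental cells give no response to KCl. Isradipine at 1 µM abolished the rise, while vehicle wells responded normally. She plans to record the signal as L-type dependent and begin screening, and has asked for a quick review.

Check first which channels could produce the signal. Here it requires the introduced Cav1.2, since the parental cells do not respond. A lone dihydropyridine becomes ambiguous in tissue with mixed channels, such as mouse renal pelvis, where less sensitive Cav1.3 might sustain waves or isradipine might silence them partly through T-type block. That calls for several drugs across concentrations and a selective T-type blocker. Neither alternative explains this cell line's response, so one blocker with its vehicle control is enough. She should record it as L-type dependent and start screening.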